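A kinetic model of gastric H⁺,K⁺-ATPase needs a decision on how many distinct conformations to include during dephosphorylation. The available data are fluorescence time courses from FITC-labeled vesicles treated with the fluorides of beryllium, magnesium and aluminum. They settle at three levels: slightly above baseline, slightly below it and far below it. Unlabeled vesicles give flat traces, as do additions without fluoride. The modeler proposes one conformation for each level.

Begin with what the detector sees. After correction for background, dilution and drift, write the signal as F = N × b × q. Here N is the amount of dye, b is the brightness set by protein conformation, and q is the fraction of light surviving interference from the additive. With q initially 1,

plateau/baseline = (b after/b before) × q.

A level therefore reports conformation only when q stays near 1. Conformation changes b by less than a tenth, whereas aluminum fluoride can lower q enough to swamp that. Its trace gives one equation with two unknowns.

The existing controls cannot supply q. Without label, N is zero, and without fluoride, the complex never forms. Inhibition measures nothing about q, and free dye cannot supply a correction because bound dye may respond differently. The procedure follows.

1. Exclude the aluminum level, and examine that state structurally or through radiolabeled antagonist binding.
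2. Fix the starting brightness by stirring about 7 µg/mL labeled vesicles in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0 and 37 °C. Use 495 nm excitation and 515 nm emission.
3. Calibrate b against a known state, true E2P, by adding 5 mM MgCl₂ and 5 mM phosphate.
4. Treat separate samples with 1 mM BeSO₄ plus 4 mM NaF, or 5 mM MgCl₂ plus 10 mM NaF. Wait at least seven half-times, which leaves under 1% of an exponential change unfinished.
5. Compute 100 × (plateau − baseline)/baseline, and compare sign and size with E2P.
6. Test whether b tracks binding. Half-times should agree within about twofold with phosphorylation or with inhibition of p-nitrophenyl phosphate hydrolysis.
7. Test q by adding complete mixtures to free dye and denatured labeled vesicles at monitored pH.

These data can support an E2P-like conformation and a contrasting one, but cannot establish a third. That conclusion holds whatever the quenching mechanism, which remains unproven.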